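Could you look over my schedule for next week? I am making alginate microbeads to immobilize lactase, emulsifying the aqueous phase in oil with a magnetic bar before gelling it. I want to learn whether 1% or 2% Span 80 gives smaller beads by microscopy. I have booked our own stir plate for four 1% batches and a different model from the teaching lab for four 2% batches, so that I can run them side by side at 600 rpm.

Split the schedule so that each plate makes two batches of each concentration, using matching vessels and bars. Otherwise, a plate difference would pass for a surfactant effect, however well your replicates agreed. Identically set stirrers can yield particles differing in diameter by roughly a third, although evidence is slim and your alginate may behave differently.

Fit log(batch mean diameter) = surfactant + plate + interaction. See whether the same concentration wins on both plates, and quote separate effects if they disagree. Alternatively, make all eight batches on your own plate.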